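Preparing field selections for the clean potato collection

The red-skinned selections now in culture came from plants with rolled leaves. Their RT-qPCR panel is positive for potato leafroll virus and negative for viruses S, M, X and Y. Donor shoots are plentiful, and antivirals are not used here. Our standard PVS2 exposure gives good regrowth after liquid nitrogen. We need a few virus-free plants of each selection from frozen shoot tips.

1. Check which virus is present, because that decides the exposure. Stubborn viruses such as Potato virus S probably persist in cells near the meristem, and can require PVS2 treatment so long that only 3–5% of frozen tips regrow. These selections carry only leafroll virus, which is confined to phloem.
2. Keep the standard exposure. The meristem has no phloem, and ordinary freezing kills the differentiated tissue that houses this virus. Extending the time would waste plants.
3. Preculture 1 mm apical tips in 0.3 M sucrose for 24 hours, then 0.7 M for 16 hours, to prepare them for dehydration. Apply PVS2 and freeze on foil for one hour.
4. Thaw in 1.2 M sucrose prewarmed to 40°C, since rapid warming limits ice damage. Leave for 20 minutes at room temperature, then overnight on 0.6 M sucrose. Transfer to recovery medium and keep dark for a week.
5. Assay each regenerant at three months, and negatives again after three months in the greenhouse, because an early test can miss low virus levels.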